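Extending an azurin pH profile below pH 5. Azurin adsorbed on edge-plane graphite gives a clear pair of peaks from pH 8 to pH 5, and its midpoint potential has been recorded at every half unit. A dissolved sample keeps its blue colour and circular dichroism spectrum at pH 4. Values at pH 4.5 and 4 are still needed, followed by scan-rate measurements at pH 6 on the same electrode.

Do the scan-rate measurements first, because acid may permanently silence the film. A protein that stays folded in solution can fail on an electrode, probably by distorting while still attached. Not all proteins do, so test yours on this graphite. Use a fresh film for each lower pH, scanning at pH 6 before and afterwards. Divide the final baseline-subtracted peak area by the initial one, and compare with a film given identical swaps at pH 6. If recovery falls clearly below the control's, discard that film. Never take a midpoint from a collapsed wave.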